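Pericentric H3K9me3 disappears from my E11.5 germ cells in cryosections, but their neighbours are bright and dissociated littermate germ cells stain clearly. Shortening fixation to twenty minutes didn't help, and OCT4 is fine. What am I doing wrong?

You probably need more fixation. Routinely fixed E11.5 germ cells can look negative while their neighbours stay bright, possibly through altered epitope availability. Your dissociated cells show that the mark is there, and good OCT4 staining doesn't test access to heterochromatin.

Fix tissue in ice-cold 4% PFA for three hours. Wash the thawed sections in PBS, post-fix in 4% PFA for 30 minutes at 37°C, then rinse and block. Ten minutes at room temperature isn't enough, and heat retrieval shouldn't be needed. Run an untreated adjacent section alongside, and look for foci returning over DAPI-dense regions in OCT4-positive cells. Expect them to be somewhat smaller and dimmer than somatic foci.

If they don't return, try 10 mM citrate, pH 6, at 95°C for 10 to 15 minutes on well dried, charged slides, or Tris-EDTA at pH 9, followed by 0.5% Triton for 15 minutes. Then try another antibody clone, as some are blocked by neighbouring H3S10 phosphorylation. Confirm any difference in drying-down nuclear spreads, with cytospins as a fallback, keeping germ and somatic cells on the same slide.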